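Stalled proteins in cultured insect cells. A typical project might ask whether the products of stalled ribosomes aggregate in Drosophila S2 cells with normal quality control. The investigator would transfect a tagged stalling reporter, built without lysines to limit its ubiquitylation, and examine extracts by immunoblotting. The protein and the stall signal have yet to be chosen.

Lysine removal alone may leave nothing to measure. In budding yeast, lysine-free GFP stalled at rare arginine codons gains tails without visible aggregates in plain extracts. Lysine-free Protein A ZZ on ribozyme-cleaved mRNA gives an aggregate-like smear, on limited evidence. The difference is unexplained, so try that complete design: three HA tags, ZZ, hammerhead ribozyme and in-frame GFP, without intervening stops. Its behavior in insect cells needs checking. Blot gently cleared extracts, and accept the reporter only if a smear near the wells disappears on removing the fly Rqc2 counterpart.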